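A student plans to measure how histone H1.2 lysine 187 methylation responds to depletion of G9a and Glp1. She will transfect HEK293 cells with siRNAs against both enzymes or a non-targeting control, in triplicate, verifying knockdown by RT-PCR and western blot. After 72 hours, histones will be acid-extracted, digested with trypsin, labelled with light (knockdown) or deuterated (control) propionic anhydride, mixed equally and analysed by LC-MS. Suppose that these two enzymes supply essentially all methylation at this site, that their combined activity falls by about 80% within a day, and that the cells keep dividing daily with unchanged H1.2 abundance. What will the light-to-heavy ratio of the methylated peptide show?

Light and deuterated propionyl groups give the same methylated peptide distinguishable masses with nearly identical ionisation, so the ratio measures its abundance in knockdown relative to control. Histone methylation can be long-lived, but daily division dilutes previously marked H1.2 with new protein even without demethylation. Two to three doublings after activity falls leave roughly a quarter to an eighth of the original material. If new H1.2 is methylated at about 20% of the normal level, the total is roughly 30 to 40% of control. The light-to-heavy ratio should therefore fall clearly, to roughly 0.3 to 0.4, or nearer 0.2 with active turnover, while H1.2 peptides from unmodified regions stay near 1.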